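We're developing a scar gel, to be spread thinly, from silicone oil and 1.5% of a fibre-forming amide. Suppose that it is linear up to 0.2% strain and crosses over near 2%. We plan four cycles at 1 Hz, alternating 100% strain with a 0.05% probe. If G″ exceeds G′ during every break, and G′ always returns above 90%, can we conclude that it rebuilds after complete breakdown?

Many would ask whether the probe disturbs the healing, but 0.05% is comfortably within your linear range.

My concern is that you're taking a sign of flow as a measure of damage. A connected structure may need to give way in only some places before it moves like a liquid. Much of it probably survives and reconnects when the motion stops, whereas badly broken pieces can't readily rebuild. Repeating a mild challenge may just repeat the easy repair.

Your 100% step sounds drastic because it is fifty times the crossover, but a finger spreading a film imposes far more. You could end up calling the product self-healing when it remains weak on the scar.

That result would establish recovery from 100% strain and no more, since G″ above G′ doesn't demonstrate a destroyed network. Such a gel can pass your test and regain only about a tenth of its stiffness after severe strain. Few gels have been examined, so measure yours.

Take one sample from 100% to 700% in increments of 100%, with 3 minutes of breaking and 30 of recovery at each, always dividing by the original G′. Because that mixes amplitude with history, also cycle fresh samples at 100% and 700%, both with 10 minutes of breaking and 50 of recovery. Report both, and let the severe test govern your claim about spreading.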